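"The starting material has gone, so the product must be ready." Try that while heating broth to convert canadine into berberine, and you will overstate your early yield severalfold. Much of the material is probably still only partly oxidised. Evidence that a process has begun is easily mistaken for evidence that it has finished.

Now come over to the microscope.

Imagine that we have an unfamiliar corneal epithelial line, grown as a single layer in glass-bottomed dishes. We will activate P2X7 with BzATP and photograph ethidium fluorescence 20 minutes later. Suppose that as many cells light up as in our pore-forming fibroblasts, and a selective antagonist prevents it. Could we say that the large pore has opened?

Again we are watching the lowest hurdle, and counting everything that clears it inflates the number of finishers. Ethidium entry is our disappearing canadine, and permeability to big cations is our berberine. We might claim a pore these cells lack. The chemist can keep heating, but we have no assurance that waiting will deliver.

So the answer is no. A corneal line can rival fibroblasts for ethidium and still keep out the larger TO-PRO-3. Put both dyes on both cell types, in separate wells, with vehicle, agonist, and agonist plus antagonist. Take a frame every few seconds for at least 20 minutes at 37°C, and compare when staining begins. You want to see both dyes enter, and the antagonist inhibit both, before you say "large pore".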